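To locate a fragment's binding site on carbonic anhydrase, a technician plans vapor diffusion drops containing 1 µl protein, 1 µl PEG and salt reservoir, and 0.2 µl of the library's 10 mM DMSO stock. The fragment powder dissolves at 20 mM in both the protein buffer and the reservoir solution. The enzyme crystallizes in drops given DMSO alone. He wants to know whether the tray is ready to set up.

A co-crystal grows when dissolved ligand binds protein and the complex packs into a lattice. Mixing dilutes the DMSO elevenfold, so a ligand that depends on it for solubility can precipitate and prevent growth, which calls for another stock solvent. Here the drop starts at 10 × 0.2/2.2, or about 0.9 mM, and roughly doubles in concentration as it equilibrates. That is far below the 20 mM that the reservoir solution dissolves unaided. He should use the DMSO stock as planned and locate the fragment with an omit map.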